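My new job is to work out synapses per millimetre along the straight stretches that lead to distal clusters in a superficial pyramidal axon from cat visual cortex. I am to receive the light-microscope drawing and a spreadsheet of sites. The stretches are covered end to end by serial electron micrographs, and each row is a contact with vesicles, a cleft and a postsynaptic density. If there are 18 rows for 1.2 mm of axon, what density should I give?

Every row has vesicles, a cleft and a postsynaptic density, so I am counting identified synapses. Linking stretches in these cells give inflated numbers when swellings are counted by light microscopy, because only about half are synaptic and the rest are mitochondrial bulges without vesicles. Such a bulge cannot earn a row in this spreadsheet, whatever its size or position. The micrographs also cover the full length that I am dividing by. Ordinary division is all I need, and for 18 contacts over 1.2 mm I will give 15 synapses per millimetre.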